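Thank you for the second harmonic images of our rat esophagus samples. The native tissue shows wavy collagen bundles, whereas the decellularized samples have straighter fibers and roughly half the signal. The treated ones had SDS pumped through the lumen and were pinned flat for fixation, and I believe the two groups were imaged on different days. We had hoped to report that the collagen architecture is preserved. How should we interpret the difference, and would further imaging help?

I wouldn't read this as collagen damage yet, but these images can't support a claim of preserved architecture either, because mounting and possibly the imaging session differ along with the treatment.

The straighter fibers most likely come from pinning, since even modest stretch removes collagen crimp and fixation locks that in. Distension during perfusion is the next candidate, followed by loss of the cells that help hold the matrix in its resting shape. The halved signal is weaker evidence. Second harmonic intensity scales with the square of laser power, so about 30% less power at the sample would explain it, and detector gain, depth and fiber angle to the polarization also matter. SDS can disrupt collagen, though, so real damage remains possible.

Further imaging would help. First check the dates and settings in the file metadata, then reimage the existing samples in one session with identical settings, matching the wall layer, depth and orientation. If the intensity gap disappears, it came from acquisition.

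Settling the waviness needs new samples. I'd use at least three animals per group and fix native and decellularized pieces both unpinned and pinned at the same stretch. Image about five submucosal fields per piece, measure fiber straightness in CT-FIRE or by tracing in Fiji, and compare animal averages. If the unpinned scaffolds are wavy, pinning was responsible. If they stay straight, try lower flow with a freely draining outlet, alongside a piece treated by agitation alone to isolate the effect of pressure.

Should the signal remain low, collagen hybridizing peptide staining will test for denaturation. Use cryosections, with heated native tissue as a positive control, and reduce the SDS concentration or exposure if the scaffolds stain above untreated native tissue.

For now, you can report that fibrillar collagen is retained after decellularization.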